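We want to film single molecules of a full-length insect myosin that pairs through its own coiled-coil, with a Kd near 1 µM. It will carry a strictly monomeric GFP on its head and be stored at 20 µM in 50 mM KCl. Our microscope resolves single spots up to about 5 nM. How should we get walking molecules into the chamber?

Clustering through the tag is the familiar worry, but your monomeric GFP takes care of that.

I would look instead at the gap between storage and observation, which lie on opposite sides of the Kd. A binding constant tells you where a diluted mixture will end up, but not how soon. Until it gets there, it holds extra complexes left over from the stock.

Your chains should be about 85% paired in storage and 1% paired once settled at 5 nM. Planning around that 1% could have you engineering a dimer that you don't need.

Full-length myosin X, though weakly paired and autoinhibited, gives plenty of runs when diluted from a concentrated stock just before loading, without cargo or forced dimerization. Its dimers probably come apart slowly. Yours may not, but a guessed off-rate can't settle that, so try the native protein.

Have the actin chamber ready, dilute from 20 µM to 5 nM, and load at once, making a new dilution for every chamber. Count runs per actin length per minute in unbleached fields, and compare with a sample left diluted before loading. If dimers carry over, the fresh sample should give more runs.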